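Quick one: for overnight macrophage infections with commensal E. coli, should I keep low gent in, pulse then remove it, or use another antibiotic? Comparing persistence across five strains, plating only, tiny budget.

I'd pulse, then keep low gentamicin in overnight. Commensal E. coli grow so quickly in culture medium that a few escapees can swamp an antibiotic-free well by morning.

Infect at an MOI of about 10, spin for 5 minutes at 500 g if you can, and allow 30 minutes for uptake. Wash three times, give 100 µg/ml gentamicin for an hour, then drop to 10 µg/ml. At the end of the pulse and again at 24 hours, wash well, lyse in 0.1% Triton X-100 and plate. Express survival relative to each strain's own post-pulse count, so that differences in uptake don't pass for persistence. Duplicate wells on three separate days, with all five strains together, are a sensible start.

First check in cell-free medium that the pulse kills at least 99.9% of each strain and that the maintenance dose stops growth, since some commensals are resistant. If one is, use amikacin for all five after the same check. Leave pen/strep out from at least the day before.

Gentamicin does slowly enter macrophages by pinocytosis and can depress counts, so in your pilot compare 5 and 20 µg/ml overnight, provided both stop growth. Similar counts mean you can stop worrying about drug entry. If recovery falls at the higher dose, use the lowest that holds all five.

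Look at the monolayers before lysis, because a strain that kills macrophages, particularly a haemolytic one, gets exposed to the drug and looks like a poor persister. Lower the MOI for all strains if you see cell loss.

Strains that exit alive may also look cleared, even with healthy-looking monolayers. To check, wash twice at 22 hours, plate the last wash for carryover and add antibiotic-free medium. At 24 hours, plate supernatant as well as lysate. If a low-ranking strain has an unusually large share in the supernatant, you can't yet call it a poor persister. Growth could inflate that share, so shorten the window if timed counts of macrophage-free supernatant rise.

To save agar, plate 10 µl spots of tenfold dilutions in triplicate, and spread 100 µl of neat lysate at 24 hours to catch low counts.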